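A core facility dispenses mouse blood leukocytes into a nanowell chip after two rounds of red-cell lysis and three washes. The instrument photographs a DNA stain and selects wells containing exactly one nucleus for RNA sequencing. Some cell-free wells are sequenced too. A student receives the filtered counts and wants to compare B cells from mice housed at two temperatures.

**Does one nucleus mean that a well contains only one cell?**

It does not. Surviving red cells and reticulocytes have no nucleus to photograph, and the accompanying leukocyte satisfies the quality filters. A large minority of wells may therefore contain globin, some heavily. Around two in five is a tentative guide from sorted plates, so the chip's rate needs measuring.

**How should the student measure it?**

She should calculate log(counts per million + 1) for Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, average the four values per well and plot a histogram. Distinct peaks suggest accompanying red cells, and the valleys define tiers, which are categories and not proven cell counts. Without valleys, the score stays continuous. An even background shared by cell-free wells suggests ambient RNA.

**What should happen to the positive wells?**

Clear B cells with sufficient non-globin depth should stay, since there may be too many to discard as outliers. Globin consumes reads, so she should add tier as a covariate, check its balance across animals and temperatures, and repeat the comparison in globin-free wells.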